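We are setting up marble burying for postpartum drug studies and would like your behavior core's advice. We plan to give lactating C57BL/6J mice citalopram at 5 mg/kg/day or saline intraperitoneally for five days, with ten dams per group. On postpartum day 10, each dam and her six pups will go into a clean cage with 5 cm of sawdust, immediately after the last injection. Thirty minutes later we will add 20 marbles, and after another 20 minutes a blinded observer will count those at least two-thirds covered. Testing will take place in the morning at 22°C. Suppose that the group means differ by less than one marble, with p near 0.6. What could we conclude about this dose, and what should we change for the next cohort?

The tempting reading is that 5 mg/kg does nothing, but several other situations would produce those matching counts.

Missing the drug's window is unlikely, since testing runs from 30 to 50 minutes after injection, when citalopram should be active in the brain. Blinding addresses scoring bias, and both groups share the injections, temperature and time of day. Sample size matters more. For illustration, a difference of 0.8 marbles at p near 0.6 implies a standard error of about 0.8/0.53 = 1.5, and a 95% margin of 2.1 × 1.5, or roughly three marbles. A modest effect could remain hidden.

The larger concern is the litter. A dam moved with six pups into a bare cage has good reason to gather them, heap sawdust into a nest and nurse. Nest building could cover marbles in both groups, whether or not citalopram reduces the digging you intend to measure. Alternatively, dams settled over their pups could bury almost nothing, leaving no room for a reduction. Your raw saline counts might expose a floor or ceiling, but even middling counts wouldn't tell you why the marbles were covered. These are risks inferred from the design, and nothing in it rules them out.

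Removing the pups introduces some separation stress, but it would be brief and equal across groups, and ten-day-old pups tolerate it well when kept warm.

I would conclude only that this dose did not detectably change marble coverage with pups present. I am confident that this cannot establish inactivity, though unsure whether a cleaner test will reveal an effect at this modest dose. For the next cohort, keep the dose and timing and make two changes. Test each dam alone, leaving her litter warm in the home nest, and add a positive-control group given an established, nonsedating SSRI dose to show that burying can be suppressed in your lactating mice.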